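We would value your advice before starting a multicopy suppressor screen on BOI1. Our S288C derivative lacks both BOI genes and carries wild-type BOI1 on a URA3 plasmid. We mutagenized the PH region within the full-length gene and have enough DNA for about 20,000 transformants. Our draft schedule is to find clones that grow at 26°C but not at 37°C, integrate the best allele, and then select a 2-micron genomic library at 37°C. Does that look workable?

Make 35°C your deciding temperature for both stages. Full-length boi1 mutants can stop growing at 35°C and grow quite well at 37°C, so your schedule risks discarding the alleles you want. The suspected reason is that heat raises PI(4,5)P2, which supports a weakened PH domain. Going hotter is no dependable remedy.

Keep the alleles on a centromeric plasmid as well. That route has produced them where integration has not, perhaps because expression is slightly higher.

Remove the URA3 plasmid on 5-FOA at 26°C, then replicate to 26°C, 35°C and 37°C on measured shelves. After two days, pick colonies that grow at 26°C and fail at 35°C, whatever they do at 37°C. Expect only a handful. The recovery is known from one strain background, so check yours with serial dilutions beside the parent at all three temperatures. Confirm wild-type rescue, sequence, and rebuild each mutation on the same vector.

Select the library at the verified temperature. Include empty vector, because an incubator drifting upward could mimic suppression, and try high-copy CDC42 as a positive control.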